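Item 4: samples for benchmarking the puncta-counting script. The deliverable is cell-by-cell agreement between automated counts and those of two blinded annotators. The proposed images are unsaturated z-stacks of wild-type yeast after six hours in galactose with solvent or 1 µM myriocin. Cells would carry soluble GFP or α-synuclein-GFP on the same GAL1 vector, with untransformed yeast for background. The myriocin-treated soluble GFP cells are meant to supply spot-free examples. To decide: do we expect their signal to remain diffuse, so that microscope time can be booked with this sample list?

Soluble GFP has no membrane anchor and little tendency to aggregate in yeast, even under GAL1. After six hours of induction it should fill the cytosol and nucleus, with the vacuole appearing darker. Is there a route by which myriocin would change that?

Myriocin inhibits serine palmitoyltransferase, depleting sphingolipids and disturbing membrane organization and trafficking. That could readily redistribute α-synuclein, which binds membranes. Free GFP, however, folds in the cytosol and does not depend on lipid binding or secretory transport for its location. Treatment at 1 µM may slow growth and stress the cells, but even when endogenous proteins gather into stress-induced foci, a stable, unfused GFP has little reason to follow them.

Could something merely look like a spot? Altered vacuoles may squeeze the cytoplasm into brighter patches, and the nucleus may stand out slightly. Unsaturated z-stacks preserve the shape and intensity information needed to distinguish these from compact puncta. Such cells are also useful negatives, since the script will meet the same uneven backgrounds in treated α-synuclein samples. An occasional dead cell may autofluoresce, but untransformed yeast provide a background reference, and induced GFP should be much brighter than ordinary autofluorescence.

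What if a few treated GFP cells do contain real foci? That would matter if every cell in the group were assigned a true count of zero because of its label. Here the reference is what two blinded annotators see in each cell. A rare spotted cell would simply be scored as such, leaving the agreement analysis intact. Solvent-treated GFP cells supply a second source of spot-free examples, so the benchmark does not rest on this one condition.

A preliminary imaging session would therefore use microscope time to answer a question that is unlikely to change the sample list. We expect the myriocin-treated soluble GFP signal to remain diffuse, and the time can be booked with the samples as proposed.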